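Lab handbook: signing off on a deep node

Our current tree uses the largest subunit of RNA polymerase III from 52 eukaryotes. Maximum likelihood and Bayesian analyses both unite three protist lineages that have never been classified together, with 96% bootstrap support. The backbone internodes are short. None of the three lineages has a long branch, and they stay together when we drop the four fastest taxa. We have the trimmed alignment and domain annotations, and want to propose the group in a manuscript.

First find out whether these are simply the least diverged sequences. When faster lineages attract each other, slow ones are left together by ancestral residues. Moderate rate differences may suffice, so dropping four extremes does not clear the node.

1. Compare each sequence's amino acid composition with the mean by chi-square. A pass argues only against compositional bias.
2. At columns invariant in all but one or two sequences, count each sequence's unique substitutions. Include double changes only if clearly independent. This ranks divergence without trusting our tree.
3. Generate 100 random sequences of alignment length with average residue frequencies. Add each separately, run parsimony with 20 random addition orders, and record its attachment, including group stems. Random sequences tend to join divergent branches.
4. Remove sequences or groups attracting at least 5% of replicates and repeat, for about four rounds. Repetition is essential because extreme branches mask moderate ones. When few taxa remain, chance approaches 5%, so compare ranks.
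5. Redo both measures with each remaining lineage's slowest member, since relatives hide each other's divergence. Count only single unique substitutions, keeping a few outside taxa to identify conserved columns. Reestimate likelihood branch lengths and compare terminals with internodes.
6. Map known functional differences, because shared constraints can also group unrelated sequences.
7. Ask whether the rankings alone predict this group or any expected one. Suspect grouping by exclusion if members stay slowest throughout, especially with the next slowest as sister. Suspect local long-branch attraction if they are locally fastest.

If divergence or function predicts the group, report it as indistinguishable from artifact, whatever its support. If it cuts across both and survives model and sampling checks, accept it provisionally. Seek other genes, indels or intron positions, since more sites alone can strengthen bias.

This procedure cannot disprove a clade, because slow lineages may be relatives. Its cutoff is heuristic, and it lacks validation by simulation or profile mixture models.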